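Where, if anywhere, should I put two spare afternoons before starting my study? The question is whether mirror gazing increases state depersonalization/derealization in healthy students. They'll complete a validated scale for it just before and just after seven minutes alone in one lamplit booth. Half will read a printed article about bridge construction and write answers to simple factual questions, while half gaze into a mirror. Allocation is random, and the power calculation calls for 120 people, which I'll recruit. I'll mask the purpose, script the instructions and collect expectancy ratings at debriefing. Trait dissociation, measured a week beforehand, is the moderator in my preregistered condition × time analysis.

Mirror gazing became a dissociation induction in healthy volunteers who sat alone, usually in subdued light, and looked at their own faces for several minutes. It relies on sustained attention to an unchanging face with little competing stimulation. Students spending seven minutes alone in a lamplit booth are close to those conditions. Very dim light favours dramatic facial distortions, so a lamp bright enough for reading might give a smaller effect. However, the outcome is depersonalization and derealization, which do not require such illusions, and sharing one booth keeps lighting out of the group difference. A two-afternoon pilot would estimate the effect too imprecisely to justify changing either the lamp or the sample of 120.

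A neutral reading control works when it occupies the same time without inducing the state being measured. Absorbing fiction might fail that requirement, but a factual article on bridges, interrupted by written answers, is unlikely to. The task could instead be mildly grounding, producing an interaction because control scores fall. The baseline measurement already addresses this, since the two trajectories will show whether the mirror group actually rose. Healthy students also tend to start near the floor, leaving little room to fall and ample room to rise.

Reading differs from gazing in eye movement and activity as well as in the presence of a reflection. That would matter for a claim that seeing one's own face is the mechanism. The stated question is whether mirror gazing increases the state, and answering it needs no additional fixation arm.

Repeating a questionnaire about unusual experiences could suggest the desired response. Both groups receive that cue, while masking, scripted instructions and expectancy ratings address the extra suggestion a mirror carries about as far as is practical. Trait dissociation is measured a week earlier, so the induction cannot contaminate it. Moderation will probably be estimated less precisely than the main effect, but two afternoons would not alter that.

Neither afternoon needs to go into this design, and recruitment can begin as planned.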